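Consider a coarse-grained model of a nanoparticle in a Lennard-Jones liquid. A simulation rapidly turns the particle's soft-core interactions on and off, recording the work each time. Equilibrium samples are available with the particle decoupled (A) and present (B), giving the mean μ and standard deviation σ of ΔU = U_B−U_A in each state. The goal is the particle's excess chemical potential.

During insertion, ΔU falls from about μ_A to μ_B as solvent vacates the particle. Steady progress would follow E = (1−λ)μ_A + λμ_B, so x = ΔU−E measures lag.

Linear mixing weights B's forces by λ regardless of x, allowing late, dissipative expulsion. To push harder on lagging configurations, multiply the weight's odds by an exponential:

w/(1−w) = [λ/(1−λ)]exp(−sx/kT).

For positive lag to increase w, s must be negative. Integrating ∂(U−U_A)/∂x = w, with U = U_A at x = 0, gives

U = U_A − (kT/s) ln[1−λ + λexp(−sx/kT)].

This is enveloping distribution sampling, applied to the existing soft-core energies. The exponent should vary moderately across the range of ΔU, which suggests s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). An empirical starting value is α = −10.

Advance λ at constant speed in both directions and integrate ∂U/∂λ, including E's dependence, to obtain work. Since U ends at U_B−μ_B, the chemical potential equals the Bennett estimate plus μ_B.

This argument does not fix the size of the gain, so measure dissipation against linear switching in your liquid.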